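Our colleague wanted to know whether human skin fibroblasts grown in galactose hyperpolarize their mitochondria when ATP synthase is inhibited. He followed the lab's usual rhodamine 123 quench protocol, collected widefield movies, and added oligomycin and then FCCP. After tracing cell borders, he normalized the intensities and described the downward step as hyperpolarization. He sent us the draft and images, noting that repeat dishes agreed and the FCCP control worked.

Mitochondria emit most of a loaded cell's light even when their dye is quenched. His interpretation holds only if that large contribution stays steady while the small cytosolic one changes. Oligomycin can break this assumption by dimming mitochondria. Such dimming would recur in every dish and leave the FCCP response intact, so neither reassurance settles the matter. The effect is documented in insulinoma cells, and its presence in fibroblasts needs checking.

The essential revision is to read cytosolic dye through the nucleus. He should remove diffuse fluorescence with a spatial high-pass filter, collapse the filtered movie into a maximum projection, and place nuclear regions clear of every mitochondrial track. He should transfer these regions to the unfiltered movie, subtract background, normalize to baseline, and verify that FCCP brightens them.

The draft should then display nuclear and filtered mitochondrial curves alongside the original one. His claim is supported if oligomycin lowers the nuclear curve. If it lowers only the others, or nuclei cannot be resolved, he should withdraw that interpretation.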